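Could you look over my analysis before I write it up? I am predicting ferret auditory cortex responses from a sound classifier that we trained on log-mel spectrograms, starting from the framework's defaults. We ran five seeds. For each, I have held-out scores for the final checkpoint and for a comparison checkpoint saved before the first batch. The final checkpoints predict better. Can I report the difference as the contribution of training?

A quick subtraction overstates learning when the comparison network has lost stimulus information that an ordinary untrained network would keep. That can happen when it is made by permuting trained weights. Your comparison checkpoints were saved before the first batch, so they contain default initial weights and no learned normalization statistics. They are already the right control, and you can go ahead.

For each seed and layer, subtract the initial checkpoint's score from the final checkpoint's score, using the same preprocessing, neurons, lags and test sounds. Report the mean difference and its spread over the five seeds. If you single out a best layer, choose it on validation data.

Include the customary reference scores in the figure. One is the same regression fitted to the classifier's log-mel input, which the early layers of your initial checkpoints should roughly equal. The other is your strongest spectrogram model, with a cochleagram among the candidates.

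You do not need to build another network or apply a correction. The difference measures how much training improved this classifier's prediction of your recordings.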